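A malaria parasite gene that resists every attempt at disruption is easily misread as essential. Yet the technique sometimes fails on dispensable genes too. In a family where few members are really needed, those failures can supply most of the apparently essential ones.

Crystallographers can likewise misread unusual electron density as a bound molecule. In an enzyme lacking its cofactor, loose loops may differ between crystals and swamp the real hits. Both methods count whatever fails to fit as a discovery.

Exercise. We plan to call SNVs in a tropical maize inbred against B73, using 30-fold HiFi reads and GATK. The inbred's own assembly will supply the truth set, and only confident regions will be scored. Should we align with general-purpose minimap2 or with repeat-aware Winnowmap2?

Solution. Here too, disagreement with a standard counts as a finding, so errors accumulate as discoveries. Reads from sequence that B73 lacks settle on related repeats, even in confident regions at mapping quality 60. Like loose loops or failed disruptions, they lengthen the list falsely, and can cost more accuracy than polyploidy does.

Start with minimap2. The two aligners tie in humans, but expect lower F1 from Winnowmap2 in divergent plants. That ranking rests on few samples, so measure the gap. To test for mismapping, simulate reads from the assembly at 10-fold and 30-fold coverage. Call variants with all of them, then with only those having over half their bases from regions aligning one-to-one with B73. If misplaced reads are responsible, precision should recover.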